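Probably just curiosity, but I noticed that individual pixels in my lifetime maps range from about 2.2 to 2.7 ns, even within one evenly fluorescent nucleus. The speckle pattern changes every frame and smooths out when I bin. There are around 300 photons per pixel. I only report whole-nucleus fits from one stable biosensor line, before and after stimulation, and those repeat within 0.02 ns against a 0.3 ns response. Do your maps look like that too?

I don't have maps of my own, but that's just how they should look at 300 photons per pixel. The best possible precision is roughly the lifetime divided by the square root of the photon count, or about 0.14 ns here, so values from 2.2 to 2.7 ns are expected. Speckle that changes every frame and smooths with binning is ordinary photon noise.

Your whole-nucleus fits pool far more photons, which is why they repeat within 0.02 ns. With a response fifteen times that size, there's nothing to change. If you'd like a smoother map for a figure, 3 by 3 binning should bring the noise down to about 0.05 ns.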